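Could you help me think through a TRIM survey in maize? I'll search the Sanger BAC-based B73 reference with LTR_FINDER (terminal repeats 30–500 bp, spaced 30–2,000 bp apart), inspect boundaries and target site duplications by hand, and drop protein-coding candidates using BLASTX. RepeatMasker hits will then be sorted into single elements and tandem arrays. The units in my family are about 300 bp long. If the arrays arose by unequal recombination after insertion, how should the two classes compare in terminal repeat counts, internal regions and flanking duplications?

I start with what the mechanism produces. A single TRIM has two terminal repeats around one internal region, flanked by a target site duplication of usually 5 bp. If the right repeat of one copy pairs with the left repeat on a sister chromatid or homologue, crossing over gives one product with three repeats and two internal regions, and a reciprocal solo repeat. No integration occurs, so no new duplication is made.

If I reached a wrong answer despite clean boundaries and BLASTX results, I would first suspect the assembly, since a collapsed array retains perfectly convincing ends. But with 300 bp units, Sanger reads of roughly 700 to 800 bp cover about two units and their junctions, and BAC-based assembly separates most copies from relatives elsewhere. Long, nearly identical arrays might be miscounted, but collapse is unlikely to erase the class, and losing a whole unit preserves the diagnostic structure.

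I would also wonder whether RepeatMasker had split an array into apparent neighbouring elements or assigned a shared repeat to only one side. That could distort a raw count of hits, but the sequence itself is unchanged, and these loci are short enough for your manual boundary inspection, applied to the arrays, to resolve it.

I therefore expect intact single elements to have two terminal repeats, one internal region and a matching pair of flanking duplications. Arrays should have n internal regions alternating with n + 1 repeats, such as three repeats with two internal regions or four with three, with neighbouring units sharing a repeat. Their internal regions should resemble those of single elements and usually be especially similar within an array. Each whole array should have just one matching pair of duplications at its outer ends, allowing for decay with age, and none at internal junctions. Independent neighbouring insertions would instead each keep two repeats and their own duplications.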